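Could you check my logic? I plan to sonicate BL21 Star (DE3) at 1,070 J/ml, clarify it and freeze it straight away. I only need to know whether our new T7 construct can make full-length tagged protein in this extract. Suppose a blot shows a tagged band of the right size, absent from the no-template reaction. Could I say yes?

You could. Your lysis is very forceful, and overdriving a step can cost product, much as overgrown polymer coatings worsen scarring around implants, probably through roughness. At your dose, extract loses activity, so you may well get a fainter band. But that misleads only if the conclusion rests on the amount, or on an absence. Weak extract cannot create a template-dependent band.

For yield, energy and run-off have to be chosen together: this strain does well frozen directly after about 540 J/ml, whereas at your dose an hour at 37°C and another spin restore some activity. Neither would change a yes. Freeze as planned and run the blot.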